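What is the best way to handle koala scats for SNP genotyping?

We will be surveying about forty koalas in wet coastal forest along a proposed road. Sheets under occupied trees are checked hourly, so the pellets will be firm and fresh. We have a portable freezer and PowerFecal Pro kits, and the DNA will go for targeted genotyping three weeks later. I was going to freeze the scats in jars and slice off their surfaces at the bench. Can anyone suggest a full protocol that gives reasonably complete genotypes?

Wash each pellet in lysis buffer on the spot, and freeze the wash. Host cells are indeed on the surface, but with freezing and slicing you should expect around two thirds of loci to go uncalled. A shaken wash can come close to tissue and is fairly consistent between animals, probably because it collects cells from all over while leaving most inhibitors behind.

1. Run a small pilot with pellets from the same animals to choose how long and how hard to shake. Teach everyone that routine.
2. Prefill tubes with 800 µL of CD1, choosing a width that lets a pellet move.
3. Add one pellet promptly, within about two hours of its falling. Cap and shake to wash the whole surface without breaking it. Never skip the shaking, because buffer alone gives little benefit.
4. Lift out the pellet and retain the liquid.
5. Keep the wash cold and freeze it at −20°C as soon as you can. Transport it frozen and extract within a month, as longer storage is untested.
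6. Put the liquid directly into the kit's first step. Incubate for one hour at 65°C, vortex for seven minutes at maximum speed and complete the extraction. Elute in 100 µL and concentrate to 50 µL.
7. Calculate each sample's missingness as uncalled loci divided by panel loci. Look at the mean, the worst samples and the fraction passing your cutoff. Total DNA is a poor guide because it includes bacterial and leaf DNA.
8. Compare genotypes between replicate pellets, or with tissue, since calls can be wrong.

If washing proves impractical, swab the fresh surface and accept occasional severe failures. You can also store the pellet in ethanol, remove it, centrifuge the liquid and extract the sediment. Either may lose about a third of loci.

The evidence covers only one species, climate and kit, so test before using old, dry or soft scats, or unfrozen storage.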